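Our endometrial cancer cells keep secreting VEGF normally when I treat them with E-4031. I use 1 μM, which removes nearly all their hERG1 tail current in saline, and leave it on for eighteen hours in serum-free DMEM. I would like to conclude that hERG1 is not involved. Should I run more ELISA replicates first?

Most people would add replicates, but those cannot reveal underdosing. Even serum-free medium can weaken a blocker within minutes, and whether yours is affected needs measuring. Incubate a dose series in your DMEM for fifteen minutes, and separately with cells for eighteen hours. Apply these samples to clamped hERG1 cells and compare tail currents with those in drug-free medium. If 1 μM still blocks strongly, your negative result is meaningful. Otherwise, call it inconclusive and repeat the ELISA, with specificity controls, up to a dose that retains strong block.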